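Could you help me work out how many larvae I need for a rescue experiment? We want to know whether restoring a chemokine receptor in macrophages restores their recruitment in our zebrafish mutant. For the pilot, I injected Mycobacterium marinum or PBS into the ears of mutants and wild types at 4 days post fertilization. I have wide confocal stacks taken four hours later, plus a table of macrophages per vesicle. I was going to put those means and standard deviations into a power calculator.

Rescore the pilot before calculating anything. By day four, macrophages tend to gather around the ear and enter it less readily. Your table may therefore understate the very gap you hope to rescue, giving you the wrong sample size.

Start with the wild-type stacks and plot macrophage density outward from the vesicle wall. The distance where the infected and PBS curves converge sets the edge of an outer counting band. Lock it before opening the mutant images.

Next, tally interior and band cells separately for every larva, and add them. Subtract each genotype's mean PBS total from its mean infected total. Base the power calculation on the smallest recovery of that net response you would care about, using the variability of both infected and PBS totals.

You can't just scale up the old counts, because the undercount is known only qualitatively. Film a few larvae from one to five hours to check your region, and repeat the calculation with slightly different widths. If you prefer interior counts, run both a new pilot and the rescue on day three.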